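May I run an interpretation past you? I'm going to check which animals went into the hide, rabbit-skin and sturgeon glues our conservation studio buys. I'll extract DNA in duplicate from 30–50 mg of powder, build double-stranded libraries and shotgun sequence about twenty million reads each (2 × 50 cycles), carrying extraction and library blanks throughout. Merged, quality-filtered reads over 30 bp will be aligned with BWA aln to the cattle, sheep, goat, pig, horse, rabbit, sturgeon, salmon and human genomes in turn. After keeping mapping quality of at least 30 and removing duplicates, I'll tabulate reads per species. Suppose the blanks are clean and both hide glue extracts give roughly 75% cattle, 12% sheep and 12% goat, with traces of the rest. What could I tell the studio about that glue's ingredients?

Sheep and goat coming out equal makes me think about the alignment. They are close relatives, about equally distant from cattle, and many short cattle reads will match both genomes well enough to align. Because you map to each genome in turn, one read can be counted three times. Mapping quality 30 won't prevent that, since it only measures how confidently a read is placed within the genome being searched. Pure cattle glue could therefore give just this pattern, with conserved sequences supplying the other traces. Duplicates would agree and blanks would stay clean.

I'd remap against all the genomes combined, keeping only reads that clearly favour one species, and check diagnostic mitochondrial positions. Running known cattle reads, trimmed to your lengths, through the same pipeline would show the background. Real sheep or goat should stand above it, though DNA shares still wouldn't be shares by weight.

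For now, tell the studio that the glue's recoverable DNA is predominantly cattle, and that these figures give no good evidence of sheep or goat.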